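Comparing micelle mass with a centrifugal concentrator's cutoff is a poor guide to detergent retention. Concentrating protein-free, 0.5 mM dodecyl maltoside (DDM) four- to fivefold leaves its concentration unchanged in a 50 kDa polyethersulfone (PES) device but roughly triples it in 50 kDa regenerated cellulose or 30 kDa PES. Assuming complete retention or free passage can therefore put you severalfold off before reconstitution or crystallization.

The membrane is the likely reason the 50 kDa devices differ. This is not a like-for-like comparison of materials, because the manufacturers also differ, so pore size or device design could be responsible.

Starting concentration matters too. The detergent LDAO passes 30 kDa PES freely at 0.5 mM, but at 5 mM, expect a tenfold spin to raise it three- to fourfold, despite micelles smaller than the cutoff.

To avoid buildup of 0.5 mM DDM, use the 50 kDa PES device named below, provided it retains your protein. If your next step depends on the detergent level, spin buffer alone at your planned starting concentration, fold concentration and temperature, and assay the feed and retentate. Confirm once with your real sample, since protein or lipid may change retention.

Proton NMR against 1 mM DSS is a workable assay. Compare integrals per proton and correct for dilution. For maltosides, use the one-proton signal at 5.34 ppm, detectable above about 0.2 mM.

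Then try this estimate first.

1. Calculate the retention factor from the buffer spin as cf = (final − initial) / [(n − 1) × initial], where n is the fold concentration. Zero means free passage, and one means complete retention.
2. For matching runs, estimate the free detergent concentration as initial × [1 + cf × (n − 1)].
3. Multiply by the retentate volume and add protein-bound detergent, usually under 2 g per gram of protein, keeping units consistent.
4. Calculate any top-up as stock volume = (target concentration × volume before top-up − detergent amount present) / (stock concentration − target concentration).

These patterns hold for protein-free solutions concentrated four- to tenfold in Vivaspin (PES) and Amicon (cellulose) devices. Check before relying on them with other brands, and expect differences between laboratories. At typical purification concentrations, the 50 kDa PES device also passes decyl maltoside and Fos-cholines 12 and 14, but partly retains SDS, Zwittergent 3-14 and 10 mM LDAO. Size remains a rough guide at 30 kDa, where larger micelles tend to be retained more. Free passage is a sound assumption for octyl and nonyl glucoside in both 50 kDa devices, and for 0.5 mM LDAO.

By default, concentrate dilute DDM samples in that 50 kDa PES device if it retains your protein, and base any top-up on measured detergent.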